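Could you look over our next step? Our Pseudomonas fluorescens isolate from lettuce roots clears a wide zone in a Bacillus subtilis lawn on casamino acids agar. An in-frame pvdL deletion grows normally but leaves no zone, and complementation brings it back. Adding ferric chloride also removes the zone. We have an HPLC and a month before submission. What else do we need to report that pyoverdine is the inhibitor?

Put purified pyoverdine on that lawn, at the concentration your isolate makes. Disabling its biosynthesis can also remove a separate antimicrobial, and iron represses the same pathway, so your results would look identical either way.

Bind filtered supernatant to C18, wash with water, elute with 70% acetonitrile and evaporate the solvent. Check purity by HPLC, because other metabolites can come along. Measure your isolate's production, then test doses spanning that level on the original agar, beside iron-saturated pyoverdine and a solvent blank.

Next, measure pyoverdine and activity in several low-iron media, comparing extracts on one assay agar. Plenty of pyoverdine without inhibition argues that it is insufficient.

Finally, extract wild-type and mutant cultures with ethyl acetate, keeping the aqueous phase, which holds the pyoverdine. Fractionate by reversed-phase HPLC through a hold at 100% acetonitrile and assay everything.

Name pyoverdine if realistic doses reproduce your wide zone and the activity purifies with it. Until then, report that inhibition requires pvdL and low iron, and that the compound is unidentified.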